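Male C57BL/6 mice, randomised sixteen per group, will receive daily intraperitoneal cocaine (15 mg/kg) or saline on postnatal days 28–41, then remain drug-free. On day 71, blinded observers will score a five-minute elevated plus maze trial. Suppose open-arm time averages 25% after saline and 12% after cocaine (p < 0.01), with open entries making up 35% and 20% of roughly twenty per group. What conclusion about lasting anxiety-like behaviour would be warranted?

My first question is whether the cocaine mice might simply move less, since a sluggish animal can linger in a closed arm without being anxious. To explain a halving of open-arm time, I'd expect a clear fall in overall entries. Yet both groups make about twenty. That works out to roughly seven open and thirteen closed entries after saline, against four open and sixteen closed after cocaine. The treated mice are moving between arms just as often but choosing differently, so reduced activity doesn't account for it. The control value of 25% open-arm time also looks ordinary, giving me no reason to think an unusually bold saline group created the gap.

Next I wonder whether I'm seeing residual drug or acute withdrawal. Cocaine's half-life in mice is well under an hour, and day 71 is thirty days after the last dose, so both the drug and the immediate rebound are long gone. A protracted abstinence state could contribute, but that would itself be a lasting consequence of exposure. Two weeks of injections during adolescence could also leave a mark, but the saline mice get the same handling and needles, so that stress alone can't explain the difference.

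With time and entry proportion agreeing, and overall activity matched, I'd conclude that repeated adolescent cocaine increases anxiety-like behaviour on the elevated plus maze in adult male C57BL/6 mice, detectable a month after dosing ends. The effect is substantial, with open-arm time down 13 percentage points, or about half. I'd keep the claim to this assay and interval, since showing permanence would need later testing, and showing that adolescence is especially vulnerable would need an adult-exposed group.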